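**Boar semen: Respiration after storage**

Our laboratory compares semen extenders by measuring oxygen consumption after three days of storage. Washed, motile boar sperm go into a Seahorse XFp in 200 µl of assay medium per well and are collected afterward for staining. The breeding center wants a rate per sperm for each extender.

Loading lightly and dividing by every cell gives weak signals and rates about 100-fold too low, because only 2 µl is measured.

1. Load swimming sperm densely, since just 1% contribute. Titrate around the mouse figure of 8 × 10⁶ per well, which is unverified for boars.
2. Confirm that oxygen rebounds between readings, because replenishment by mixing makes attachment unnecessary.
3. Mix and count afterward, then divide the rate by (sperm per µl × 2 µl) to include only measured cells.
4. Check for settling, which inflates the result.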